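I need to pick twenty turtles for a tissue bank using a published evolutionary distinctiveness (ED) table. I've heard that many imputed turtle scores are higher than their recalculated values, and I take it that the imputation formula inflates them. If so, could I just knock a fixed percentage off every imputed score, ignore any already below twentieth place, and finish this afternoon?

My discount assumes a cause that isn't established. Many imputed turtle scores are high, and imputation is a likely reason, but the newer trees also differ in sampling, dating and possibly taxonomy. To settle that, I'd need imputed and calculated scores for those species on one tree.

Nor do I have a dependable percentage. The same hybrid method is about right on average for randomly missing amphibians, mammals and squamates, with individual errors. Results differ between labs, so I need to check my own candidates, including those below twentieth place.

I'll flag the imputed species and use taxonomically complete dated trees built from the best-sampled phylogeny. For each turtle, I'll sum branch length divided by descendant species count from root to tip, then rank the medians across trees. If only imputed scores shift, I'll reassess those species. If tree-derived scores, which generally hold up in turtles, also shift, I'll examine dating, sampling and taxonomy.

I'm dropping the discount and choosing the twenty from the recalculated ranking.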